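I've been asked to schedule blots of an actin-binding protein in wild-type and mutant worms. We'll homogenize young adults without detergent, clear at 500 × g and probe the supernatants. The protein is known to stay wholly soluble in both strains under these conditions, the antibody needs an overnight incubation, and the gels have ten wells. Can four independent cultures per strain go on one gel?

The lane count depends on whether the part I keep represents the whole. Cleanup biases a comparison when it takes more target from one group than another. In worm homogenates, even a slow spin can pellet a membrane-associated protein so unevenly that its band halves with no fall in the total.

But that needs target in the pellet, and ours stays soluble in both strains, with this buffer and this spin. The supernatants therefore give a fair comparison of abundance.

Eight samples and a ladder take nine wells, so one gel will do. I'll clear as usual, alternate the genotypes across the gel, probe overnight and quantify the next day.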